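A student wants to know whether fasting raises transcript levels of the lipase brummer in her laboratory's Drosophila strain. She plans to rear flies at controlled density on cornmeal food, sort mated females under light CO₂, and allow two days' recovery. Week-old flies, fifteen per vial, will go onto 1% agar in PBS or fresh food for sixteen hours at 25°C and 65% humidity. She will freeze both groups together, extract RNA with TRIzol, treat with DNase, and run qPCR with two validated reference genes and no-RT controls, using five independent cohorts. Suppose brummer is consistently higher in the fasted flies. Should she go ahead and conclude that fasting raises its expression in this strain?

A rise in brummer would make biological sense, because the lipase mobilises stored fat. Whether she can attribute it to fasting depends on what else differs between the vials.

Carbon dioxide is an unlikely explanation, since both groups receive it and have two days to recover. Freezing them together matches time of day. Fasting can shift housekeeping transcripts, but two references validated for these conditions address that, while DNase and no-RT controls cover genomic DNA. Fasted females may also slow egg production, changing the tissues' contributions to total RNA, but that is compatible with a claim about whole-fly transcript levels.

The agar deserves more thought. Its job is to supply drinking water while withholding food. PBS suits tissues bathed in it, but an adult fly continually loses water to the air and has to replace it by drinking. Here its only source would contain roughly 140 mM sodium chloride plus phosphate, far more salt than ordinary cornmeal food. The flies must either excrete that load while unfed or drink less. Does that burden have time to matter? It could over several days, when the medium might affect how long flies survive or what their fat stores look like near death. Her fast lasts only sixteen hours, in previously well-fed females at 25°C and 65% humidity, with a drink close to the osmotic strength of their body fluids. They should still be healthy when frozen, and by far the largest change they experience is the loss of all food. She is also asking only whether an early transcriptional response occurs, which does not depend on how long they could ultimately last on this medium.

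I would go ahead with PBS agar as planned. If brummer is consistently higher across the five cohorts, she can conclude that a sixteen-hour fast raises its whole-fly transcript level in mated females of this strain.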